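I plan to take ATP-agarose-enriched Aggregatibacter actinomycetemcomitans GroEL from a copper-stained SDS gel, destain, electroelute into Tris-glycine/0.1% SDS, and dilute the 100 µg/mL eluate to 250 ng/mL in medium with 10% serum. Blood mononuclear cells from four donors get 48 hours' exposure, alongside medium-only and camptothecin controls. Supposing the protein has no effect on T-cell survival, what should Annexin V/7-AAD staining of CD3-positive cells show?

Annexin V binds phosphatidylserine exposed early in apoptosis, while 7-AAD enters only once the membrane has failed. Healthy T cells are therefore double negative, early apoptotic cells are Annexin V positive alone, and late apoptotic or necrotic cells carry both labels. Resting T cells generally survive two days in serum-containing medium well.

The eluate does bring detergent with it, so it is worth asking whether that could kill cells by itself. Going from 100 µg/mL to 250 ng/mL is a 400-fold dilution, leaving 0.00025% SDS, or about 9 µM. That is roughly tenfold or more below the concentrations that damage cells, and the serum supplies roughly 40 µM albumin, which binds SDS at several sites per molecule. Tris and glycine fall to harmless, submillimolar additions. Destaining removes most of the copper, and even 1 mM left in the eluate would become only 2.5 µM, also bound by serum. Carry-over is too small to affect survival here.

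The GroEL-treated CD3-positive cells should therefore look like the medium-only cells from the same donor. As a rough guide, expect 85–95% double negative, with the remainder split between early apoptotic and double-positive cells. The baseline will vary among the four donors, but the paired differences should scatter around zero. Camptothecin should raise the Annexin V-positive fraction above that baseline, although less dramatically than in a dividing cell line, because most of these T cells are resting.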